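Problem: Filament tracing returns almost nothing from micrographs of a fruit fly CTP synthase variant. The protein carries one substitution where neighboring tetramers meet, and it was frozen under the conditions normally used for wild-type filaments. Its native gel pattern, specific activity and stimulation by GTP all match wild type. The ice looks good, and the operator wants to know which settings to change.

Look for free tetramers before adjusting the tracer. Unpolymerized enzyme can catalyze and respond to activator, and gel bands do not establish that filaments exist on grids. The substitution's position is the better warning, especially if the variant also melts below wild type. Blob-pick at tetramer dimensions, use a box 1.5–2 times the longest axis, add a larger pick for pairs, and classify without helical symmetry. Compare with wild type frozen at the same concentration in the same buffer. Some interface variants still polymerize, so resume tracing if filaments appear.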